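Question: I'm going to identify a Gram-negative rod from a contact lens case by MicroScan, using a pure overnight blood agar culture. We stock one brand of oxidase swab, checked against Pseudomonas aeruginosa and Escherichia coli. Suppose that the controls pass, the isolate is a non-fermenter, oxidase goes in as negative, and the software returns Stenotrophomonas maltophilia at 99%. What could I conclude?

Best answer: Part of your code rests on one manufacturer's reagent, vetted only with unambiguous strains. That arrangement can hide differences between brands, which then pass for properties of the sample. It does matter for this species: some isolates read oxidase positive with one product and negative with another, and entering the positive can lead MicroScan to a different non-fermenter even when the wells are right.

That error needs a positive entry, however, and it leads away from S. maltophilia. Your entry would be negative, which is the reading with which the software identifies this species properly. Your Pseudomonas control would also show that the swabs were working.

You could therefore conclude that the isolate is S. maltophilia, with the confidence normally given to a biochemical identification. At 99% it is well above the 85% threshold for high probability, so report it in the ordinary way.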